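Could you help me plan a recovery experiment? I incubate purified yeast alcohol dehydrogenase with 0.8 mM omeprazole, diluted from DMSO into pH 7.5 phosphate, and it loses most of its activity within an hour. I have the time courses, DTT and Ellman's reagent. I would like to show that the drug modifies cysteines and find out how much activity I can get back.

Be prepared to get none back. The DTT-cleavable disulfide comes from acid-activated omeprazole, and yours has never met acid. At neutral pH, cysteine can form a reduction-resistant adduct, probably a thioether at benzimidazole carbon 2.

1. Add 5 mM DTT to separate aliquots at about 75%, 50% and 20% residual activity, and follow them beside a DTT-free reaction. Only a rise shows reversal. A plateau means that DTT has quenched the free drug.

2. Count thiols before and after 15 minutes with 5 mM DTT, including untreated enzyme. Centrifuge, desalt and remeasure protein, then use Ellman's reagent in SDS. With a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

3. Read the two results together. Recovery of both suggests a disulfide, recovery of thiols alone suggests lasting structural damage, and recovery of neither suggests a resistant adduct.

The evidence for this chemistry is narrow and the bond assignment is indirect. If nothing recovers, repeat the reduction under denaturing conditions to check for a buried disulfide.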